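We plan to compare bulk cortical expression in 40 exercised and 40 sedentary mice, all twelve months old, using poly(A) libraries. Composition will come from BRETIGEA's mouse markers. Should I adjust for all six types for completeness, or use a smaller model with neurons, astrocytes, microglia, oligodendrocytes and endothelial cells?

Either way, you are trusting borrowed indicators to move together in your samples. When they don't, you still get a score, but it depends on which indicators you happened to pick.

Your sixth type is the oligodendrocyte progenitor. In aged human cortex its markers correlate at only about 0.1, against 0.4–0.8 for the others, and its estimates are unstable. Nobody knows why, so for mice this is only a suspicion. You might believe you had controlled for progenitors when you hadn't.

Start with the smaller model, and let two checks on all six types settle it. Find the median pairwise correlation of each type's top 100 markers. Next, compare estimates across 100 random draws of 50 from the top 500, or 25 from 250 for progenitors. Exclude any type that sits near 0.1 and varies between draws. Admit progenitors if they reach roughly 0.4 and hold steady.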